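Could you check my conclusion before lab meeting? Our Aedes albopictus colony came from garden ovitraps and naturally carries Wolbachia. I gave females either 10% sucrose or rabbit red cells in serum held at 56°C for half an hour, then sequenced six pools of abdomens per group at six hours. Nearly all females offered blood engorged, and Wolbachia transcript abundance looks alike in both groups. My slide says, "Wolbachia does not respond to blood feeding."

Change the slide to "No detectable change after a meal containing heat-inactivated serum." Heating disables blood components and can erase a rise in Wolbachia transcripts, however well the females feed.

Split each rabbit's fresh serum, heat half at 56°C for 30 minutes, and mix each half 1:1 with the same washed cells. Feed both alongside sucrose. Estimate all three contrasts with confidence intervals, using unheated versus sucrose for your claim about blood and unheated versus heated for the effect of heating. Evidence across populations is thin, so measure the size in your colony.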